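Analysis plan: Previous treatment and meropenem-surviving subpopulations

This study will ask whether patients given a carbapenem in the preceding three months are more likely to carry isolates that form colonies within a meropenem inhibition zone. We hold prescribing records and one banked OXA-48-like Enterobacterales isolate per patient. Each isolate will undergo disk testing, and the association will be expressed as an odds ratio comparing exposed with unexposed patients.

Outcomes will be assigned from plates photographed at 18–20 hours and reincubated to 40, because overnight scoring can misclassify slow-appearing positives and distort the odds ratio. Same-species inner colonies at either time will define a positive, and a zone clear at 40 hours a screen-negative. Clear zones lacking the later observation will be coded undetermined and retested before modelling. Meropenem–avibactam disks will assess enzyme dependence over the full period, and runs will count only if a susceptible control's zone stays clear. As this endpoint is provisional, population analysis profiling will verify a subset.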